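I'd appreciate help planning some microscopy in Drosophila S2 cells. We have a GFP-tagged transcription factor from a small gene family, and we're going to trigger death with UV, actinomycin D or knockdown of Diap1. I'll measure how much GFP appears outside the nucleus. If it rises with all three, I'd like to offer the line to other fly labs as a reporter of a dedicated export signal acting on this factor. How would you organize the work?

Image a nuclear member of the same family under all three triggers before describing what the line reports. Cytoplasmic GFP could reflect release of your factor alone, regulated export of several proteins, or general escape. In cultured mammalian cells, the same protein can leave selectively in one death setting and with its paralog in another. That hasn't been established for your fly protein, and this plan will check it.

1. Tag the paralog in the same way, in the same S2 stock, at a similar expression level. Record where both proteins sit at rest, and choose another relative if the paralog isn't nuclear.

2. Run each trigger beside its control, using mock irradiation, solvent or an irrelevant double-stranded RNA. Image both proteins on a common schedule, with enough time points to catch each response before the cells break apart.

3. Reach a separate verdict for each trigger. If only your factor moves, it is released selectively relative to that paralog. If both move, introduce an inert nuclear fluorescent reporter. Its appearance in the cytoplasm suggests leakage or a transport breakdown, whereas its retention suggests that the relatives share regulation. If neither moves, verify the treatment and look later. If you can't obtain a comparison, describe the localization and state that selectivity was not tested.

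4. For triggers that give selective release, look for the pathway with inhibitors and mutants. Measure movement and survival separately, because blocking death need not block release. These experiments are where you test whether the triggers share a signal.

5. To learn whether the factor contributes to death, deplete it under each trigger and try rescue with a cytoplasmic mutant. Include triggers that move both proteins, since the factor could act there too.

When you distribute the line, list it as a reporter of selective release for the triggers that leave the paralog in the nucleus.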